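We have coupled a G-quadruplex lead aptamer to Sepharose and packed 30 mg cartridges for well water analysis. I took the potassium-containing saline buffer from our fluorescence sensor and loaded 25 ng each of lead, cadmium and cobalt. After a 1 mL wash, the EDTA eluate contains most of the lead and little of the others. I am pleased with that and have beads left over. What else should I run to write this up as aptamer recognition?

Change the medium and add a control sorbent. Potassium saline can reject cadmium and cobalt while leaving lead bound to unrelated DNA, so your tidy separation may owe little to the sequence.

1. Make 5 mM MgCl₂ (1.02 g/L of the hexahydrate), pH 6.0. Do not simply add magnesium to your sensor buffer, since mixtures containing it can still hold lead on control DNA.
2. Couple poly-T to spare beads and run it alongside. A scrambled aptamer would keep adjacent guanines.
3. At 4 °C, pass 5 mL of the new medium, then your metals in 1 mL of it, rechecking the pH after spiking.
4. Increase the wash to 5 mL of the same cold solution. Your 1 mL distinguishes aptamer from control less well.
5. Move to room temperature and apply 250 µL of 1 mM EDTA, pH 6.0, three times, pausing seven minutes each time.

Assay each metal in all fractions, taking recovery as 100 × concentration × fraction volume / mass loaded. Around 80% of the lead eluting from the aptamer against about 10% from poly-T would support your claim. Expect any copper in your wells to accompany the lead.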